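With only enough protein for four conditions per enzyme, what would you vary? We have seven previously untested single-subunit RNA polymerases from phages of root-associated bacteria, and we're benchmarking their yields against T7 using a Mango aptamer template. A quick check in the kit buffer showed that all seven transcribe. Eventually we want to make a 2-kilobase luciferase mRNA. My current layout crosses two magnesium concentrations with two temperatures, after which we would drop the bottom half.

Spend those four conditions on pH, and make sure one is 6.5. Your layout leaves every well at the kit's pH, probably near 8. If a candidate favors mild acidity, that can hide half to more than four fifths of its output, and you could discard your best enzyme. Testing 6, 7 and 8 is also risky, because a narrow peak can fall between the steps.

At 37 °C, use 40 mM MES for pH 6.0 and 6.5, and 40 mM HEPES for 7.5 and 8.0. Verify those values at temperature after adding nucleotides and magnesium. Treat T7 identically. Bring aliquots into a single neutral dye buffer for reading, remove background, and compare each enzyme's top value with T7's top value.

The evidence doesn't establish how often acid helps, but this plate will tell you for your seven. Purify more of any laggards and cover pH 6 to 9 at half-unit intervals before cutting them. Tune magnesium and temperature afterward.

Finally, transcribe the actual mRNA and multiply purified yield by its full-length fraction on a denaturing gel. A bright short reporter doesn't guarantee intact long RNA.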